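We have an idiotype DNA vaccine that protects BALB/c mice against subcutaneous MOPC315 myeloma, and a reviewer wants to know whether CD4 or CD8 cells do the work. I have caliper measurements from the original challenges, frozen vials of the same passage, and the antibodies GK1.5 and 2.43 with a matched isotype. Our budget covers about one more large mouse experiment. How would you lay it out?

The standard design removes each subset and looks for tumors to return, but it assumes that the antibodies touch only host cells. MOPC315 reportedly expresses CD4 despite being a plasma cell tumor. GK1.5 could thus suppress it directly and make essential helper cells look useless. The evidence is thin and the size of the effect unknown, so check your own cells before spending that budget.

1. Thaw the challenge passage and stain it with GK1.5 and 2.43. Block Fc receptors, exclude dead cells, and run the isotype and a splenocyte positive control. Also test tumor from untreated mice, gating away infiltrating lymphocytes.

2. Run a small pilot of antibody against isotype in unvaccinated mice. Slowed growth could reflect direct action or loss of regulatory T cells. Persistence in T cell-deficient hosts favors direct action.

3. If the myeloma is CD4-positive, replace the GK1.5 arm. Transfer negatively selected T cells from vaccinated or control donors into naive mice, then challenge them. This tests sufficiency, while transfers with and without CD4 cells test necessity. First establish that protection transfers in your model. Another option is a CD4-knockout myeloma, provided growth and vaccine protection survive editing and the direct antibody effect disappears. Do not just inject GK1.5 earlier, as it may still be circulating at challenge.

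4. For any target the tumor lacks, cross vaccine or control with antibody or isotype. For CD8, start with 100 µg every other day for two weeks, beginning two days before challenge, then dose weekly. Adjust this to measured depletion.

5. Under each antibody, take control minus vaccinated mean log burden as protection. The drop in protection from isotype to depletion is the subset's contribution. Confirm that depleted controls grow tumors well above your detection limit. This calculation does not reliably remove direct killing.

If protection survives GK1.5 and direct action remains possible, tell the reviewer that the CD4 question is unresolved.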